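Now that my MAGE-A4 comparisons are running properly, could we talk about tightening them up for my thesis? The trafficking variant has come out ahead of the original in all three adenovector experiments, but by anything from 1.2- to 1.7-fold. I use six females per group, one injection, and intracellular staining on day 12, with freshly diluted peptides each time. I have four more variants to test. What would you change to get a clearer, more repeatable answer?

The first thing I'd change is the vector dose, unless you already know that it is submaximal. Three results in the same direction are encouraging, and 1.2- to 1.7-fold is ordinary scatter with six mice per group, but a response near its ceiling would compress the real difference.

1. Titrate the original and the trafficking variant at your current dose, a tenth and a hundredth, with four mice per group. Adopt a dose where the original gives a third to a half of its maximum and every mouse still responds.
2. Titre the vectors side by side, compare their particle to infectious unit ratios, and confirm with an independent preparation. A small stock difference could produce an effect this size three times running.
3. Fix one primary readout, such as background-subtracted interferon gamma positive CD8 cells. Use single-use aliquots of one peptide lot, fixed gates and frozen reference splenocytes in each run.
4. Mix treatments within cages, keep age and injector constant, and gate blind.
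5. Size groups from your own variance. With a 30% coefficient of variation, 80% power takes about ten mice per group for a 1.5-fold difference, but over forty for 1.2-fold, which I wouldn't chase.
6. Screen the four new variants together, alongside the original, the trafficking variant and a few empty-vector controls. Split the work into two blocks, each containing every group, then confirm only the best.

Keep the single injection and day 12 for continuity. In the confirmation, add males and a cohort at around day 35, since altered trafficking could change the timing of the response. If lower doses don't widen the gap, the benefit is probably just modest in this vector in mice, which is still a sound thesis result. Adenovirus can mask differences even when diluted, possibly because each transduced cell still makes ample antigen. If your conclusions need to reach beyond this system, compare tied variants with the original in a weaker format, such as low-dose mRNA, before dropping them.

You can also get more from your existing data today. Analyse the log-transformed responses together, with experiment as a blocking factor, and report one fold change with its confidence interval, plotting every mouse. Use Dunnett's correction when you add the other variants.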